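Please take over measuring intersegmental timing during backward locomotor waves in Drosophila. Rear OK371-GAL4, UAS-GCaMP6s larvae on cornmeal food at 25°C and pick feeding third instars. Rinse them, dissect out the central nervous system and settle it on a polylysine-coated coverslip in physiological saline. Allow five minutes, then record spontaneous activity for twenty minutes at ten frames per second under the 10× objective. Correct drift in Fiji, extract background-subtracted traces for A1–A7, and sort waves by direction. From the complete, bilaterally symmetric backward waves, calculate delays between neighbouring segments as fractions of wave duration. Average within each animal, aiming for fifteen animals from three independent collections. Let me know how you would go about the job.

Once dissected, the nervous system loses sensory feedback from the body wall, and its waves run more slowly than in a crawling larva. The central circuits still generate both directions, however, and backward waves are common in isolated preparations, so they should not need provoking. Expressing delays as fractions of wave duration suits this slower rhythm, with the result describing fictive locomotion.

During the first minutes, the tissue is recovering from cutting and adjusting to saline. Its wave frequency may drift, but you allow settling time and measure timing within complete waves, which should be less sensitive. A preparation this small should stay adequately oxygenated in an open bath for twenty-five minutes. Polylysine and drift correction should handle movement, since no muscles are pulling on it.

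GCaMP6s decays slowly, so neighbouring segments will glow at overlapping times. Still, fictive waves last roughly several seconds, giving delays of roughly a few hundred milliseconds or more, which ten frames per second can resolve. The indicator's lag should be similar across segments and largely cancel. OK371 labels many glutamatergic neurons, so each trace is a population signal, which is appropriate for segmental timing. Anterior bursts resembling head sweeps could be mistaken for backward waves, but requiring completeness and symmetry excludes most of them.

I would follow your plan unchanged, and I am fairly confident that the risk of distorted timing is low. I would dissect feeding third instars one at a time, settle and record each as specified, then correct drift and extract left and right traces for A1–A7. For each qualifying backward wave, I would time every segment's peak, divide neighbouring delays by the A1-to-A7 interval, and average within each animal, collecting fifteen animals across the three collections.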